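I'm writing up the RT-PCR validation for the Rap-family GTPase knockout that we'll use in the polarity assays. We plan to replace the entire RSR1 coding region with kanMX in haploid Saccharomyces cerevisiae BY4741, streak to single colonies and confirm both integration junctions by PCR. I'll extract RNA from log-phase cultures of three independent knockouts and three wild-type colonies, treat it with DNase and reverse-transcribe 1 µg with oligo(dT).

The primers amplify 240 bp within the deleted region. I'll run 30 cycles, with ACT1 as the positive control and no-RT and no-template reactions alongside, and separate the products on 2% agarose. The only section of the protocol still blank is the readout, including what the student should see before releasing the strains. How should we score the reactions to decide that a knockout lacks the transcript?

Because both primers sit inside the deleted region and the strain is haploid, a correct knockout has no template for the 240 bp product. Transcripts from kanMX or the flanking DNA cannot supply it, so this is a presence or absence call, and 30 cycles on a gel suits it.

An empty lane could also come from degraded RNA or failed reverse transcription, but ACT1 from the same cDNA covers both. ACT1 is more abundant than RSR1, so the wild-type lanes are what show that the primers and cycle number can detect this message. In the other direction, genomic DNA would give the same 240 bp band, but would also appear without RT, and contaminated reagents would show in the no-template reaction. A retained copy of RSR1 or admixed wild-type cells could pass junction PCR, but should give an RT-dependent band here and so be caught. Primer dimers run well below 240 bp on 2% agarose. I am confident the controls are sufficient, and I expect clean results.

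Go ahead as written, scoring each lane as band present or absent at the expected size. The student should release a knockout when both junctions are confirmed and it has no 240 bp band, its ACT1 band is comparable to wild type, all three wild types show a clear RSR1 band in the same run and exposure, and the no-RT and no-template lanes lack specific products. A failed control makes the affected result uninterpretable, while an RSR1 band in a knockout with clean controls means that isolate is not released. Passing strains can be recorded as “RSR1 transcript not detected by RT-PCR.”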